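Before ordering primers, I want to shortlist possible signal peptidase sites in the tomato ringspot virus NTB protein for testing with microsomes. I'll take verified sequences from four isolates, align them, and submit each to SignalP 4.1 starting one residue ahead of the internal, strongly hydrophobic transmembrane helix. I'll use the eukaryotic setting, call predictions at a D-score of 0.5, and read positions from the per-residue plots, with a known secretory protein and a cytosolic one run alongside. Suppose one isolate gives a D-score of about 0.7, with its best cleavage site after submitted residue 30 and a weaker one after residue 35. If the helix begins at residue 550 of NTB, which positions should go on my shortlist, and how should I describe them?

Because the helix begins at 550 and you start one residue earlier, submitted residue 1 is NTB residue 549. You therefore add 548 to each submitted position. Both sites fall comfortably inside SignalP's default 70-residue window. A helix of roughly 20–23 residues would end near 570, putting them roughly 6–14 residues beyond it. The nearer site has the more conventional spacing, although the farther one is worth testing.

The main concern is that trimming makes an internal helix look like an N-terminal signal peptide. That is a reasonable way to search for cleavage motifs, but it cannot establish whether the enzyme reaches them in the intact protein. Although 0.7 clears your threshold comfortably, it is not a 70% probability of cleavage. This limits the wording without undermining a shortlist intended for microsome testing.

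A smaller risk is misreading the plot by one residue, because the C-score peak marks the first residue after the cut. Sites after 30 and 35 should have peaks at 31 and 36.

Shortlist cleavage between NTB residues 578 and 579 as the primary candidate, and between 583 and 584 as the weaker alternative. Describe them as “putative signal peptidase sites predicted by SignalP 4.1 from an N-terminally truncated sequence of this isolate”, and map them onto the other isolates through your alignment. For primers, target the −1 and −3 residues, namely 578 and 576, and 583 and 581. Include a double-site mutant, since cleavage could switch sites and the roughly 0.5 kDa difference may be hard to resolve.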